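How much of a result belongs to the stock? In some cultured fly cell lines, clock proteins enter the nucleus sluggishly, probably because the cells are short of a transport factor. The delay is easily read as biological timekeeping.

Likewise, a fly stock used to switch on a blocking gene in glial cells can stall the dismantling of nerve-muscle junctions by itself, for unknown reasons, and the blocking gene gets the credit. Both stocks contribute to the very outcome being scored.

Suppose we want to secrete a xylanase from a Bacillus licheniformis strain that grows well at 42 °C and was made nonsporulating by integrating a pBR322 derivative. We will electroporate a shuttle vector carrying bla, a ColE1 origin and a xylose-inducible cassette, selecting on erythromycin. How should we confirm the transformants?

This host also has a history, and whatever that left behind can pass for our own work. Here the earlier plasmid probably shares sequence with ours, so we could overcount successes.

B. subtilis WB800 and WB800N are the established example. Their chromosomes hold pBR322-derived DNA, including bla and ColE1, which supplies a backbone PCR template and lets vectors recombine to give resistance without free plasmid. Test the suspicion in our strain by running backbone PCR on untransformed cells. If a band appears, change to a remnant-free host, or miniprep lysozyme-treated candidates and run uncut and digested DNA beside the original vector. Accept only clones with free plasmid and every expected fragment, both absent from the host control.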